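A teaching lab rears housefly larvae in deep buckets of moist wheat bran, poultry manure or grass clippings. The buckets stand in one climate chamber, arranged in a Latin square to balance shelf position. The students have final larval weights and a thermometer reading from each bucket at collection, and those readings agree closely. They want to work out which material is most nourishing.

Ranking by weight would credit nutrition with any effect of heat. To see why, start with a bucket's approximate heat balance:

C × dT/dt = Q(t) − k × (T − A).

Here C is heat capacity, T is substrate temperature, A is air temperature, k describes heat loss, and Q is heat from microbes and larvae. When temperature changes slowly, T ≈ A + Q(t)/k.

The chamber fixes only A. One material may ferment early, while another warms late as larvae grow. Earlier heat dissipates, so very different histories can end at the same T.

Weight, however, accumulates that history: ln(final weight / initial weight) is the sum of daily growth rates, each depending on food and temperature.

It follows that both need tracking. Rerun, measuring every bucket's core temperature, edge temperature, pH and sampled larval weight daily from setup. Plot these alongside growth, 100 × ln(later weight / earlier weight) / days. If temperature curves differ, report the combined effect of feed and conditions. To isolate heat, repeat with and without cooling, confirm that cooled curves match, and see whether the weight gap shrinks.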